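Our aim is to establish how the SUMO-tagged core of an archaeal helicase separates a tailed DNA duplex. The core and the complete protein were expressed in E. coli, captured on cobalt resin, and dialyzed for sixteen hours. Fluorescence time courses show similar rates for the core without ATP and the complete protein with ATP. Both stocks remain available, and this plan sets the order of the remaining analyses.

Retained nucleotide will be assessed first, because identical purification may empty the complete protein yet leave the core supplied. This possibility rests on limited, indirect evidence and needs testing here.

We will compare A260/A280 between stocks, treating values well above 0.6 as suspect. The core will undergo additional dialysis until its ratio stabilizes near 0.6. Treated and untreated samples will then be assayed at equal concentration, with and without ATP. Lost activity that ATP restores will support carryover, and unrecoverable loss will suggest damage. Only persistent activity will prompt nuclease and passive melting tests.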